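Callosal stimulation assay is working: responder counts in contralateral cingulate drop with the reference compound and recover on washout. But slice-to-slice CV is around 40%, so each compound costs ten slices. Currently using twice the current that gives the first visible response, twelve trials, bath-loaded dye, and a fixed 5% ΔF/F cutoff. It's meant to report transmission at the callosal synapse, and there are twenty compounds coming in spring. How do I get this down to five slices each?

My best bet is to set the stimulus from each slice's recruitment curve and express drug effects relative to that slice's own baseline. Halving the slices at the same power needs a CV of about 28%. The first visible response depends on a few axons near the electrode, so twice that current lands at a different point on every curve. Run six to eight currents, use the one recruiting about half the maximum, provided it evokes no network bursts, and follow the same cells through baseline, drug and washout.

The next suspect is that your count includes cells that don't report callosal transmission. Antidromically activated cells dilute the drug effect, while polysynaptic recruitment amplifies it unpredictably, and a reversible reference effect excludes neither. End each run with 10 µM NBQX and 50 µM D-APV and discard cells that still respond. To limit recurrent firing, use single pulses and try 4 mM calcium with 4 mM magnesium, rechecking the reference because this can shift apparent potency. Cortical bursts can start at lower currents than most direct firing, so simply turning the current down may lose the cells you want. That may not hold in cingulate, so watch for late, prolonged firing with a layer 5 field electrode as you run the curve. If it appears, set the current from a curve run in high divalents, confirming that bursts are gone and the early field response is preserved.

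The fixed 5% cutoff also turns differences in loading and background into differences in counts. Subtract local neuropil, threshold at about three times each cell's baseline noise, and measure response probability across your twelve trials. Select cells on a separate baseline block, or regression to the mean will look like inhibition. Extra trials are unlikely to help much.

Start by reanalysing your existing movies with baseline normalisation and the new threshold, since that costs no slices. Then run the revised protocol on six to eight slices with the reference, plus a few vehicle time controls. Judge it by the spread of the normalised drug effect, and distribute each compound's slices over at least three animals.

If the CV stays above 30%, switch the primary screen to the initial slope of the callosal field EPSP, monitoring the fibre volley. That measures transmission more directly, whereas counts also fall when a compound merely reduces excitability. You can then save imaging for the hits.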